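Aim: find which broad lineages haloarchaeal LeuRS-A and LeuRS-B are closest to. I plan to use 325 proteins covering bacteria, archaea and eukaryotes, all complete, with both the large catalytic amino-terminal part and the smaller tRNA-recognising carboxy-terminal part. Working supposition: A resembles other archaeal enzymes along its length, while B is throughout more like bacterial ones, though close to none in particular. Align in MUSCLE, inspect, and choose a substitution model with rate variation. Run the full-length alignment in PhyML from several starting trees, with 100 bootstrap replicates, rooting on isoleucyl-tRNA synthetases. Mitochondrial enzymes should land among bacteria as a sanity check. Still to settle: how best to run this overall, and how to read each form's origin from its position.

I'm following ancestral signal from gene to tree. Recombination could give the two protein parts different histories, but it would take a substantial conflicting segment to mislead me. With complete sequences and consistent affinities along each form, that seems unlikely.

Next, residues become columns. Bacterial and archaeal LeuRS differ in editing-domain placement and carboxy-terminal structure, so MUSCLE may pair unrelated stretches. I'd mask those during inspection, leaving some information behind but retaining hundreds of homologous positions, ample for this deep division.

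Then columns become branches. The distant IleRS outgroup could pull a divergent B towards the root. That could shift it within the bacterial side, but is unlikely to erase its bacterial affinity. I'd compare a run without IleRS.

So I'd proceed with PhyML as planned, keep the best-likelihood tree, map the bootstraps and check that mitochondrial enzymes fall among bacteria. I expect A among archaea, probably euryarchaeotes, consistent with vertical inheritance. B should fall on the bacterial side, probably branching deeply, consistent with horizontal acquisition. I'd name a donor group only if B nests firmly within it. Otherwise I'd report a bacterial-type enzyme from an unidentified, possibly unsampled or extinct, lineage.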